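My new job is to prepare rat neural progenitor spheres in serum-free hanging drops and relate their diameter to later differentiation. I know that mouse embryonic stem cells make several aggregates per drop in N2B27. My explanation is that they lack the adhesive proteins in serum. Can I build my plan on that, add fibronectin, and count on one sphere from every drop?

On reflection, I cannot. The mouse cells do make one aggregate with serum and LIF and several uneven ones in N2B27, but those media differ in many ways, and which difference matters is unknown. Missing adhesive protein is only my guess, so fibronectin is no guarantee. Nor does the mouse behaviour establish that rat progenitors will need a remedy. It tells me to check.

Fortunately, checking needs no mechanism. I can photograph around ten intact drops at 48 hours and count and measure all their spheres, however small. If there are k per drop on average, the mean founding population is at most my seeding number divided by k.

Round-bottomed, non-adherent 96-well plates are the sensible fallback. They give single aggregates with the mouse cells, without being proven better in a matched comparison, so I will seed and inspect a few wells alongside.

I will leave the medium unchanged and choose the vessel from those images, keeping drops only if each contains one sphere.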